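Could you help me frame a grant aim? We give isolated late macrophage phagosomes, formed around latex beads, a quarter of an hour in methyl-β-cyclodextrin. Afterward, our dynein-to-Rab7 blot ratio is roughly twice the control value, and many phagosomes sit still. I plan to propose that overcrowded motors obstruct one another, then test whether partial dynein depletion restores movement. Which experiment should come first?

Test whether there is any extra dynein before building the aim around it. Repeat the blot with equal phagosome numbers, matched by OD600 against bead standards, and quantify each protein independently. Removing cholesterol can release around half the Rab7 and flotillin, so unchanged dynein would explain your doubled ratio. Other groups' results are mixed, which makes your own check essential.

Then image dynein around the rims. Equally bright but less patchy staining would suggest that motor teams have dispersed, which can stop transport with all motors attached. In that case, write the aim about organization.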